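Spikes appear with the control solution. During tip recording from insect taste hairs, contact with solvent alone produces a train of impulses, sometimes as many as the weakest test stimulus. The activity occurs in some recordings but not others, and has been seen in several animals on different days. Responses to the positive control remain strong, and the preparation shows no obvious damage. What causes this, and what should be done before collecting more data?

Most likely this is a normal water or salt cell responding to the solvent, which varies between hairs. Before collecting more, test fresh solvent on unstimulated hairs, noting their positions, then repeat after your positive control.

- Firing from the first contact suggests a water or salt cell. Compare 1, 10 and 100 mM KCl: water responses fall as salt rises, while salt responses grow. Use the quietest electrolyte, or 30 mM tricholine citrate, which suppresses the water cell in flies.
- Firing only after stimulation suggests carryover. Rinse the hair and wire, and use separate pipettes.
- Firing that disappears with a new pipette or stock suggests evaporation or contamination. Refresh the tip just before contact.

If activity persists, bracket each series with controls and compare by spike class where possible. Solutes can suppress water firing, so subtracting controls from unsorted counts may underestimate weak responses. For thresholds, choose quiet positions beforehand and use them in every animal. On the bumblebee galea, try the three A-type hairs nearest the tip. Other preparations need their own map.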